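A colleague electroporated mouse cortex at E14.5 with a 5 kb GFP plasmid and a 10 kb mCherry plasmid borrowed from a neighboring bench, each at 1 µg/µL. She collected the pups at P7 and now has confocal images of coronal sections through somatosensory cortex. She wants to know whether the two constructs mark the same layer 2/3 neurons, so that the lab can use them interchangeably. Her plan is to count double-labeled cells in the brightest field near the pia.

Co-electroporated plasmids of different sizes label overlapping but offset populations. Superficial, later-born neurons tend to express both, while a deeper, earlier-born fringe expresses only the smaller one. Her chosen field could therefore show good agreement while missing the green-only cells beneath it.

Dilution would predict that the large plasmid, with fewer copies, runs out early and marks deep cells. The bias runs the other way, probably because tissue sieves DNA like a gel. Small, supercoiled molecules reach older cells already leaving the ventricle. Large or relaxed ones mainly enter cells at its surface, whose later-born progeny settle nearest the pia.

She should score the whole labeled band, then revise the experiment as follows.

1. Match plasmid lengths if the labels must coincide. This matters most. Unequal lengths suit experiments that need staggered cohorts.
2. Run both preparations uncut on a gel to confirm similar supercoiling, and keep the stocks cold.
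3. Make mass concentration proportional to length, with no more than about 4 µg/µL in total. Her present pair would need 1 µg/µL GFP and 2 µg/µL mCherry, although equal molarity leaves the bias in place.
4. Measure every soma's distance from the pia and subtract mean red depth from mean green depth within each brain. Treat animals as replicates, since field strength and embryo age shift absolute depths. Expect a few tens of micrometers, with broad overlap.
5. Confirm that a size-matched pair co-expresses without an offset. Also swap the fluorophores, because deeper cells are generally dimmer and a weak color can disappear there.

The evidence for this effect comes from few animals, penetration is inferred from expression, and size is better supported than supercoiling. No formula converts kilobases into distance, so she needs a pilot with whichever pair she adopts.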